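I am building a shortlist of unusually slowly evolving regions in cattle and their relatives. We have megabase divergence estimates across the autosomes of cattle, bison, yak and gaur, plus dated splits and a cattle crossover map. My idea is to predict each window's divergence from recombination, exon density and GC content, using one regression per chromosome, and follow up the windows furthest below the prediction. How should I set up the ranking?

Settle the sign of the recombination term first, because every residual depends on it. Rapidly diverging, highly recombining tips can pull that term upward even when the interior relationship runs downward. Your model would then overpredict divergence in ordinary interior windows with high recombination and put them on your shortlist.

Look along each chromosome for terminal rises that grow with split depth. Where they appear, compute each pair's divergence–recombination covariance over the full length and over the middle half, trying neighboring cutoffs too. Graph these against split time, with intervals from resampling the same blocks for all pairs. Half the slope estimates how substitution rate covaries with recombination, although ancestral diversity can contribute in such close relatives.

The full-length covariance may climb while the interior one drops further below zero. That would fit purifying selection working better where recombination is higher, though it would not prove it. In that case, fit and rank interior and terminal windows separately, keeping your exon and GC terms.

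This reversal has uneven support across labs, so verify it on each of your chromosomes before splitting the model.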